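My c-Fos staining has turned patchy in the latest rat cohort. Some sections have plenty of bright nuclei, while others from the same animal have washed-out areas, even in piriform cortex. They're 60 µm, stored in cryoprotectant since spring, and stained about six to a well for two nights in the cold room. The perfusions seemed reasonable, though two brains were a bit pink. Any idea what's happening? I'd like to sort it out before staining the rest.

Your sections are probably sticking together in the wells and shielding each other from antibody. Poor perfusion is less likely, unless the patches are mostly in the two pink brains.

Compare neighboring sections. Sharp-edged patches that move around suggest overlap, while the same pale region throughout suggests uneven fixation.

Then run spares from one pink and one good brain, one or two per well in about 1 mL in a 12-well plate, rocking enough that they move freely and stay submerged. Give them six 10-minute washes first, since leftover cryoprotectant can also cause patchiness, and add NeuN as a check.

If that evens things out, stain the rest that way. If both markers still drop out together, suspect fixation and exclude those regions blind to group.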